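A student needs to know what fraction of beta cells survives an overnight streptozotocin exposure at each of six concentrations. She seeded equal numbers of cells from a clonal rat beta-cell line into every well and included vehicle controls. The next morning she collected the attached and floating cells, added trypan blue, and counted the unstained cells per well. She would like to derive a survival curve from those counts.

A well's living count is L = B + N, where B counts beta cells and N counts other cells. In intact islets, N cannot be assumed constant: streptozotocin can kill non-beta cells just above its selective dose, so each population needs measuring. These wells hold a clonal beta-cell line, however, so N = 0 and L = B. The ordinary calculation therefore holds:

Relative beta-cell survival = L(treated) / L(vehicle).

She should average replicate wells and plot this ratio against concentration, with no cell-type marker needed. As with any dividing line, the ratio reflects slowed growth as well as death.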